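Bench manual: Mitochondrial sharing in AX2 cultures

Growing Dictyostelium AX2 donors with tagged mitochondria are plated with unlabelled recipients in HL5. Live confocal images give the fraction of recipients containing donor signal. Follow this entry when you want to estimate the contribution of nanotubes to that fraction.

1. Make the tube-free control with 50 µM cytochalasin D, applied for 20–60 minutes and left on. Latrunculins are unsuitable: tubes persist in 5 µM latrunculin A and increase roughly 25-fold in 10 µM latrunculin B, possibly supported by microtubules.
2. Verify suppression live, because evidence is sparse. At matched DMSO, latrunculin B should produce many tubes, whereas cytochalasin, alone or combined with it, should leave essentially none.
3. Subtract the cytochalasin fraction from the vehicle fraction. Label this cytochalasin-sensitive transfer, since engulfment and motility may also decline.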